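A pain researcher would naturally assume that anaesthesia during an injection is irrelevant once the rat wakes. Yet a drug that activates spinal astrocytes causes touch hypersensitivity after awake dosing and can fail after anaesthetised dosing, probably because early touch and movement are required. In general, a convenient preparation can remove something that an effect depends on.

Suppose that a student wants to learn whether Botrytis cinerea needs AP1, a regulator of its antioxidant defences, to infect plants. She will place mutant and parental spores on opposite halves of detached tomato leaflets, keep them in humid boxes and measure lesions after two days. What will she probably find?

She too is judging a factor in just one simplified preparation, where its contribution may never be called upon.

| Rat experiment | Leaf experiment |
|---|---|
| Astrocyte activation | AP1 function |
| Anaesthetised animal | Detached tomato leaflet |
| Missing sensory input | Possibly a weaker oxidative burst |

Expect nearly equal lesions, and a mistaken verdict that AP1 is dispensable. Detached tomato largely conceals detoxification defects, whereas this mutant is attenuated on attached bean and Nicotiana benthamiana.

The remedies differ. Dosing awake restores the rat's response, but attachment alone is no guarantee, since ap1 also looks normal on Arabidopsis. She should test all four hosts simultaneously over three runs and fit a strain × host interaction. To implicate host oxidants, she should add sod1 and ap1 sod1 mutants and ask whether burst-impaired Arabidopsis rescues them more than the parent.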